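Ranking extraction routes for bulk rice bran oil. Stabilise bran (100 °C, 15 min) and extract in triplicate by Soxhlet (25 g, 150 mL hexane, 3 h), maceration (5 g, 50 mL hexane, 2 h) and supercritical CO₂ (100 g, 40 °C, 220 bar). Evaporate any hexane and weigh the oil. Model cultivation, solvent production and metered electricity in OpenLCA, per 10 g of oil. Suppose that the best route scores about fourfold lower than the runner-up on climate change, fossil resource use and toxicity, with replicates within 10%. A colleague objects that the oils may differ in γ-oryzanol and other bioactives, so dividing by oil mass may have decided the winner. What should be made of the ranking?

Your colleague is right that the oils may differ. Hexane and CO₂ have different selectivities, and CO₂ at 220 bar can recover γ-oryzanol less readily than triglycerides. To reverse the ranking per unit of oryzanol, though, the runner-up's oil would have to be more than four times as rich as the winner's. That is a large gap, and even if it existed, it would answer a different question. Your product is bulk oil, in which these bioactives make up roughly a few percent at most, so 10 g from any route supplies essentially the same amount of product.

Scale is the more relevant limit. Electricity and solvent use for batches of 5–100 g won't carry over directly to a plant with heat and solvent recovery. That restricts extrapolation, but it doesn't undermine the comparison of the procedures you ran.

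I would accept the ranking. Oil mass is the appropriate denominator, and a fourfold lead is far beyond your 10% scatter. Report the winner as having the lowest climate, fossil resource and toxicity impacts per 10 g of crude oil under these laboratory conditions. You would need a bioactive-based comparison only if the intended product became an oryzanol-rich extract.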